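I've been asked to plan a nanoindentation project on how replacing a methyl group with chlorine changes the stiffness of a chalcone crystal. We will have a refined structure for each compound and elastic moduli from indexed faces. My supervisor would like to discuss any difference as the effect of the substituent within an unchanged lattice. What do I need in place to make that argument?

Everything rests on "unchanged lattice". If the layers stack differently, I can't separate substitution from packing.

A quick software match won't secure that. Chalcones are long enough for all 15 molecules of Mercury's default cluster to sit in one double layer, leaving the stacking untested. XPac has its own gap, as it can find 3-D similarity in every second molecule while the others differ.

So I'll use both and look at what each has matched. First comes XPac, on default settings with equivalent core atoms, where I'll check for skipped molecules. Next I'll ask Mercury for 20 molecules, allowing molecular differences, with 20% distance and 20° angle tolerances. I'll rotate the overlay to see the layers edge-on, and go to 30 if it hasn't left the double layer. The combination is usable for chalcones, but I have no assurance that those sizes always reach far enough.

If nothing is skipped and the whole cluster superimposes, including molecules past the double layer, I'll treat the packing as constant. If the stacking or intervening molecules clearly differ, I'll discuss packing as a second variable.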